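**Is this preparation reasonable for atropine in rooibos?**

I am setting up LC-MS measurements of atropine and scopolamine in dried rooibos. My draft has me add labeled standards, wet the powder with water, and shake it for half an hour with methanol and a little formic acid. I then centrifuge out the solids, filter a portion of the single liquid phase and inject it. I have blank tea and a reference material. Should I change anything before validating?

Keep your preparation, including the water, and go on to validation.

Wetting tea becomes a concern in citrate-buffered QuEChERS. There, salts split water and acetonitrile into two layers at about pH 5 to 5.5, and only the acetonitrile is kept. Tropane signals can fall markedly, probably because the charged alkaloids stay in the water. With that procedure, you would start with acetonitrile alone and about 30 minutes of shaking.

You inject a portion of a single liquid phase, so there is no separate aqueous layer to carry the analytes away. Protonated atropine and scopolamine dissolve well in acidified aqueous methanol, and water helps the solvent penetrate dried tissue.

Run the ordinary checks. Spike blank rooibos before extraction, spike blank extract afterward, and prepare a solvent standard at the matching concentration. The first raw area divided by the second gives absolute recovery. The second divided by the third shows the matrix effect, which can be substantial in an uncleaned extract. Then establish precision and quantification limits, and confirm that your result for the reference material agrees with its assigned value.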